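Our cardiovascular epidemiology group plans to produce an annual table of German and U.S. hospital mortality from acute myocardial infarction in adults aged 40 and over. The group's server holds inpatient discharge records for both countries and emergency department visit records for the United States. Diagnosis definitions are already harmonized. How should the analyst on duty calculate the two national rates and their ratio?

1. Count inpatient cases, N, and same-hospital deaths within 30 days, D. Stopping at D/N penalizes Germany, which counts deaths before admission that U.S. inpatient files omit.
2. Count E, the unadmitted U.S. emergency department deaths with infarction listed first.
3. Calculate (D + E)/(N + E) for the United States, since each added death is also a case. Keep D/N for Germany.
4. Standardize both by sex and 5-year age group for comparability.
5. Publish the usual and corrected ratios together, because E may overcorrect by including out-of-hospital arrests that Germany would not count as infarction.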